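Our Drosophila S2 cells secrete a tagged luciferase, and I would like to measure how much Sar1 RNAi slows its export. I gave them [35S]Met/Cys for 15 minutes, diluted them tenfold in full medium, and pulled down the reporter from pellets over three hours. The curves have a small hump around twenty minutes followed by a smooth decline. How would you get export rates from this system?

Most people would call the top of the hump 100% and fit from there. However, the hump may mean that label was still entering protein while export proceeded, so the peak is no clean starting point. Using your original zero would then make export look too slow.

Some trypanosome lines keep labeling for up to thirty minutes after dilution. Whether S2 cells do needs testing.

1. Prepare warm chase medium without cycloheximide and with enough for 10–100 µg/mL final.
2. Add nine volumes to labeled control and RNAi cells. Chill aliquots immediately and after 5, 10, 20 and 30 minutes.
3. Recover reporter from pellets and supernatants, and add the signals.
4. If the untreated sum grows, adopt the lowest dose that prevents this for both cultures. If it is steady, leave the drug out.
5. Run three biological replicates, fit the retained fraction to exp(−kt), and give k and ln(2)/k with confidence intervals.

Keep a drug-free series to compare late slopes, since halting translation may itself affect export.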